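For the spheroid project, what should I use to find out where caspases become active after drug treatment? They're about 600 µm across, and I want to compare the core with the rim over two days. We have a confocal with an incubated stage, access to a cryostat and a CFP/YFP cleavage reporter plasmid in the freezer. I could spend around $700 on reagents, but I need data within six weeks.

I'd stain cryosections for cleaved caspase-3. Confocal imaging fades beyond roughly 100 µm in live spheroids, so the core could look falsely negative, and making a stable reporter line could consume most of your six weeks.

Collect about ten treated and ten vehicle spheroids at 0, 8, 24 and 48 hours, with a staurosporine positive control. Fix in 4% paraformaldehyde for two hours, sink in 30% sucrose and cut 10 µm sections. The primary, a fluorescent secondary and DAPI should fit your budget.

Score the positive fraction against distance from the edge in three independent experiments. Use only the widest sections, since glancing cuts make rim look like core. Time-matched vehicle controls matter because spheroids this large often have dying centers already.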